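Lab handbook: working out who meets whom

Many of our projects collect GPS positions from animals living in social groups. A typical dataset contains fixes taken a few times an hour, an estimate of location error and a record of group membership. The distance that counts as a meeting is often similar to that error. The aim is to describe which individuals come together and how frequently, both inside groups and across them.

Use interpolated tracks to discover rare links, and always check their contact rates against raw rates for every pair. Among group-mates, interpolation can remove more contacts than it adds.

1. Fit individual continuous-time models and predict on a shared minute grid. Note how far fixes move, since independent smoothing can separate companions.
2. Flag simultaneous positions within the contact distance, then count at most one contact per original fix interval. Otherwise, extra time steps inflate daily rates.
3. Sort pairs into gained, lost, increased and decreased, within and between groups. Do not skip this because any close minute counts. Neighbouring predictions share their displacement, so all can miss.
4. Inspect modelled separations at observed contacts, and include raw rates wherever companions' contacts were erased. Readers could otherwise mistake smoothing for weak association. Modelling animals jointly is an option, though an untested remedy.
5. Try other thresholds and fits, and subsample known tracks that include animals travelling together. Counting missed and false contacts provides a check, as evidence for cohesive groups is thin.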